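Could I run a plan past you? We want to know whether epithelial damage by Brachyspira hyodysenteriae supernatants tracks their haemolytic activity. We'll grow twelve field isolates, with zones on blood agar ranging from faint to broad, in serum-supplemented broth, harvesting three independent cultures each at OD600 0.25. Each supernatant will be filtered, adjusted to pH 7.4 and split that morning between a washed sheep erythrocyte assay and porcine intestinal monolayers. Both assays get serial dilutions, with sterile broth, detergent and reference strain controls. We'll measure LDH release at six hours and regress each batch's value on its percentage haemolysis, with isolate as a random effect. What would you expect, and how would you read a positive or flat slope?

I would expect a positive slope, with moderate confidence, because a haemolysin that damages erythrocyte membranes could plausibly injure epithelium within six hours. Splitting each batch that morning limits differences in toxin decay, adjusting pH removes acidity as an explanation, and your dilutions should expose saturation. Harvesting at one density roughly matches biomass, though not necessarily growth phase.

My main concern is that sterile broth has never had bacteria growing in it. It accounts for LDH supplied by the serum, but spent broth also contains bacterial enzymes and reducing metabolites that go straight into your detection reaction. Brachyspira has an active NADH oxidase, and any released by lysis would pass the filter and could consume the NADH on which the assay depends. Proteases might degrade released LDH, while reductants could generate colour in a tetrazolium assay. I can't tell how large these effects would be, but variation between isolates could create or flatten a slope. Neither detergent in fresh medium nor the reference strain would reveal that.

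I would go ahead, adding cell-free wells of each supernatant with and without a fixed amount of monolayer lysate, incubated for the same six hours alongside equivalent broth wells. Use these to correct background and LDH recovery, and compare batches at a common dilution where recovery is good and neither assay saturates. A positive slope would then mean that damage tracks haemolytic activity, although other products secreted alongside the haemolysin could be responsible. A flat slope with a narrow interval, a wide haemolysis range and clear damage would point to other toxic factors. If damage is absent throughout, you have only shown no detectable lysis by six hours, and a wide interval from twelve isolates would leave the question open.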